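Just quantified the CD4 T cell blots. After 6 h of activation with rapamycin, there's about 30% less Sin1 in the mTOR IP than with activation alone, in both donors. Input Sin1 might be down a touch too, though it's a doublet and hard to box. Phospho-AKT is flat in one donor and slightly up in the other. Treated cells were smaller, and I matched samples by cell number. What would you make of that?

I'd read it as a plausible, modest loss of recoverable mTORC2, though two donors make it provisional. Rapamycin blocks newly made mTOR from assembling into mTORC2, and activating T cells are making plenty of new protein, so 6 h could be enough. It may also loosen existing complexes so that they separate during lysis, though that is uncertain in T cells. Flat or slightly higher pAKT fits either way, since the complex in the cells can sustain S473 while S6K feedback is relieved.

The main alternative is that there is simply less Sin1 going in. Smaller cells contain less protein, so matching by number underloads the treated sample. First divide IP Sin1 by the mTOR in the same lane. If the 30% disappears, it was loading or recovery. Then box both input bands together, as they may be isoforms or phosphoforms, and normalise to total protein. A similar fall there would suggest lower Sin1 abundance, although that can itself follow loss of the complex.

For the next run, add at least two donors, match lysates by protein, blot Rictor as well, and include a dilution series of the control IP. Add a sample given rapamycin for only the last 30 min, which should show little loss if blocked assembly is responsible. A drop that early would favour loosened complexes. If the doublet stays awkward, phosphatase treatment of an input aliquot may collapse it, or you can quantify mTOR in a Rictor IP instead.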